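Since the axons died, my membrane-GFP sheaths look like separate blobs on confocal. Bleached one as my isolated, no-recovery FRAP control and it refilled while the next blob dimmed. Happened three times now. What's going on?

Your blobs are almost certainly still connected by membrane too thin or dim for your confocal to show. Unbleached GFP diffuses into the bleached blob from its neighbor, so one brightens as the other dims. The sheath has probably collapsed into beads on a string after losing its axon. Stray bleaching could dim a neighbor, and GFP can recover slightly from a dark state, but neither readily explains matched, gradual changes.

Check your existing movies by subtracting background, correcting against a distant sheath and plotting each blob's total intensity. With exchange, the neighbor keeps dimming after the pulse, and its loss roughly matches the gain, unless other blobs contribute too. Stray bleaching would appear in the very first frame.

To see the links, image the same blobs with two-photon excitation at 920 nm, which can reveal membrane that confocal misses. Otherwise, take a small confocal stack with the pinhole near 2 Airy units, more averaging and enough power to saturate the blobs. Either way, some links may still be too faint to detect.

For a no-recovery control, bleach the whole chain out to the original sheath ends, or use fixed tissue. The chain may still refill slowly if it is attached to its parent cell. Also revisit any confocal fragment counts or summed lengths, because they probably overstate breakage and myelin loss. Measure length by two-photon if you can, counting blobs and their dim links as one sheath.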